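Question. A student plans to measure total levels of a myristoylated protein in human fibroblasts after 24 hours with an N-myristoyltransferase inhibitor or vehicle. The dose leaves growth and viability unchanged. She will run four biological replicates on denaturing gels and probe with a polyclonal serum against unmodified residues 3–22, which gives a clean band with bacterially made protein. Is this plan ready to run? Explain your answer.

Model answer. Toxicity would be the usual concern, but this dose affects neither growth nor survival.

The weakness is that a total is being measured through one small recognition site while the treatment changes the chemistry beside it. Whenever a detector prefers one form, conversion between forms masquerades as a change in quantity. In hybrid fruit flies, for example, an antibody that binds only one parent species' germ cell marker makes cells expressing the other version seem to be missing.

Here the serum is proven only on bacterial protein, which has no myristate. Vehicle-treated cells should contain mostly the modified form, and inhibited cells more of the unmodified one. The vehicle lanes could therefore read low, making the drug appear to induce the protein.

The plan is not ready. Sera of this type can nearly fail to detect myristoylated protein, and neither denaturation nor leaving Gly2 out of the peptide ensures otherwise. Since this is documented for just one antiserum, she should characterise hers. She needs standards made with and without the transferase, differing by 210 Da in intact mass. She should probe serial dilutions with both the serum and an antibody to a distant epitope. If the modified standard gives less serum signal per unit of reference signal, she must measure totals with the distant antibody.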